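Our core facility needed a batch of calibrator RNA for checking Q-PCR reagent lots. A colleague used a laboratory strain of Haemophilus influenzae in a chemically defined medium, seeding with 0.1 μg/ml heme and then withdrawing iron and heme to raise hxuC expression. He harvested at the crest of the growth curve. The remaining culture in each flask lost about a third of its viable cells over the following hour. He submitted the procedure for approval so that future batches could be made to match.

The procedure is not ready for approval. Harvesting at the crest seems safe, yet heme-starved H. influenzae can already give RNA yields too inconsistent for Q-PCR at that point. Internal reserves probably dwindle before colony counts respond. The repeated loss afterward, although small, is reason to doubt this batch and his ability to match it.

He should first adjust the seed, testing several heme levels including 0.1 and 2 μg/ml. For each, he should count viable cells every half hour until well beyond harvest, and compare total RNA and hxuC yields from independent cultures before any pooling. He should also confirm that hxuC, hitA and tbp1, normalized to gyrA, rise on depletion and fall on resupply while ompP2 holds steady. The written procedure should specify the lowest level that maintains viability, reproducible RNA and clear regulation.

About 2 μg/ml is a sensible first choice for a sensitive strain. That figure comes from brain heart infusion, however, so these checks must establish whether it suits his defined medium.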